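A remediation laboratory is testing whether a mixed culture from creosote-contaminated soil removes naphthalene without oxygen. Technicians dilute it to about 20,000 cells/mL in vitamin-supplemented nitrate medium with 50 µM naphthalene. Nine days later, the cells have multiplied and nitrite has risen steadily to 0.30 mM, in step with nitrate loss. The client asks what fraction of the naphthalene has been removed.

Measure naphthalene directly before quoting any removal, and meanwhile report only nitrate-reducing activity, with possibly no naphthalene consumed.

**1. Why not calculate removal from nitrite?**

Naphthalene supplies 48 electrons, enough for 24 nitrite, so the calculation gives 25% removal. However, this credits every electron to naphthalene. Following heavy dilution, non-degraders may grow first on medium additives and produce a few tenths of a millimolar nitrite, which would explain the entire signal.

**2. Which measurements would answer the client?**

Follow naphthalene by chromatography, together with nitrate and nitrite, in many replicates and in uninoculated, naphthalene-free and vitamin-free bottles. Report loss beyond that in uninoculated bottles. Assuming denitrification, count two electrons per nitrite accumulated and five per remaining nitrate consumed. Compare the excess over naphthalene-free bottles with 48 per naphthalene lost, allowing for biomass.

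**3. Would slowing nitrite mean that the culture has failed?**

It need not, because in dilute benzene enrichments a slowdown can accompany the start of degradation. That pattern rests on limited evidence, so check whether naphthalene loss begins there too.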